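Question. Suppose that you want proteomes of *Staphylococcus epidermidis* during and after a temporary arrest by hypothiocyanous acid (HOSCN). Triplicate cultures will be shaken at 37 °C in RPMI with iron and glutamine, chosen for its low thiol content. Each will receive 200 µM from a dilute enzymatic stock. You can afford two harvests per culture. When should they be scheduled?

Model answer. Both times depend on an arrest that has been inferred from a recipe. Ingredient lists are poor guides to potency, since changing the medium can alter both the fate of a chemical and the tolerance of the cells. If 200 µM fails to arrest these cultures, samples labelled "stalled" and "recovered" will both contain growing bacteria, and differences due to culture age may be credited to recovery.

There is reason to suspect this. Although rich broth might be expected to quench HOSCN, *S. aureus* COL stalls for one to two hours at 135–250 µM in LB, and is barely delayed by 250 µM in supplemented RPMI. The cause is unknown, and *S. epidermidis* may differ.

The timetable should therefore wait for a pilot. Using one batch, give 0 and 250 µM in both media at an OD540 of 0.5, and follow growth for four hours. If only LB gives a stall, titrate in LB. Place the first harvest well inside the observed delay, and the second after the normal growth rate returns.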